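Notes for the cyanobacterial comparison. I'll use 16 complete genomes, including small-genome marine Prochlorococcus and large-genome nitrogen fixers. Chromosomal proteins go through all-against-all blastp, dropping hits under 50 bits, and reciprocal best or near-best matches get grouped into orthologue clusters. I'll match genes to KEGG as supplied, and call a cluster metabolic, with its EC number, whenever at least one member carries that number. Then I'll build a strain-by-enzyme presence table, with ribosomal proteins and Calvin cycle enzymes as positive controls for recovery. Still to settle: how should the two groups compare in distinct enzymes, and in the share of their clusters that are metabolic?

The nitrogen fixers should have more distinct enzymes, but Prochlorococcus should have the larger metabolic share. Every free-living phototroph needs much the same core for carbon fixation and biosynthesis, and that core fills more of a streamlined genome. Large genomes add some pathways, including nitrogen fixation, but mostly gain regulatory, transport and uncharacterised genes.

Could uneven KEGG annotation distort this? Sharing EC numbers across each cluster evens out the core. Unannotated accessory enzymes will lower the large genomes' counts, but erasing the difference in share would take roughly hundreds of extra missed enzymes per genome. Both directions should hold, so I'll report distinct EC numbers and annotated metabolic fraction per strain.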